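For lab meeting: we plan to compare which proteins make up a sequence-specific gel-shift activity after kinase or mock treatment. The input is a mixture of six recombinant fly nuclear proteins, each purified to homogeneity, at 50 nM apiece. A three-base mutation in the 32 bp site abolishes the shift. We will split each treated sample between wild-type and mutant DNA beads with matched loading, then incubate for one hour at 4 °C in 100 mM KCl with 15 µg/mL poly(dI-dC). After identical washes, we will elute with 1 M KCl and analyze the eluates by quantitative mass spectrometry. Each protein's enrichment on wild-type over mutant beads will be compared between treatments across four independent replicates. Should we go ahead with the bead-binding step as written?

The component I question first is poly(dI-dC), because a competitor dose suited to crude extract might soak up purified proteins. At about 650 g per mole of base pairs, 0.015 g/L divided by 650 gives 23 µM base pairs, and thus roughly that many overlapping nonspecific sites.

The bead loading isn't stated, so I assume 100 nM sites. If the activity prefers its site a thousandfold, those compete like 100 µM nonspecific DNA, and the beads take roughly 100/(100 + 23), or 80%, of the DNA-bound activity. With tenfold less specificity or loading, they take up to 10/(10 + 23), or 30%. These are assumed affinities, but either outcome is usable. The competitor also helps, since without it the mutant beads could capture enough protein nonspecifically to flatten the enrichment.

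Would enough survive washing to measure? Assuming 100 µL per binding reaction, 50 nM × 100 µL supplies 5 pmol of each protein. Even 1% recovery leaves 5,000 × 0.01 = 50 fmol, and several times less should still be measurable in such a simple mixture. That margin also accommodates some loss to tube walls.

Could I mistake stickiness for membership of the complex? Binding to beads, DNA ends or flanking sequence should be similar on the matched mutant beads, while the three-base change is known to abolish the shift. Phosphorylation could alter general DNA affinity, but each treatment has its own mutant control, which would expose that change. Purification to homogeneity makes contaminating phosphatases or nucleases unlikely to undo the treatment or destroy the bait during a cold hour.

Finally, 100 mM KCl is mild enough for most specific complexes, and 1 M should release most DNA-bound proteins.

Yes, I would go ahead with the binding step as written. I am fairly confident that the stable components of the activity will be enriched on wild-type beads, and that four replicates will reveal any large change caused by the kinase.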